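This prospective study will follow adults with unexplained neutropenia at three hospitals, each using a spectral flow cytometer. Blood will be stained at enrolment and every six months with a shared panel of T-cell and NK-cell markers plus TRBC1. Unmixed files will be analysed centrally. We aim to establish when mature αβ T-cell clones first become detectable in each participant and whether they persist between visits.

The conventional analysis splits TRBC1 intensity at one cutoff, which forces any dim cells into a positive or negative count. Single staining can generate spurious dim subsets in benign and neoplastic samples, so cutoff placement could make clones seem to appear or vanish. Their frequency on our instruments is unknown.

All sites will therefore stain TRBC1 and TRBC2 together, titrating until normal controls separate cleanly. Each acquisition will contain about 100,000 cells, with at least 200 per evaluated population. Central reviewers will fix αβ population gates on other antigens before viewing either isoform.

Restriction will require a TRBC2-positive to TRBC1-positive ratio under 0.18 or over 5.7. For weak or absent surface CD3 or TRBC, sites will exclude γδ and NK cells and repeat both isoform stains after surface labelling, fixation and permeabilisation.

Subsets without an independent gate will be coded as indeterminate, as will unresolved dim subsets from visits missing TRBC2. We will date each clone from its first demonstrated restriction and define persistence as the same phenotype and isoform at consecutive visits.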